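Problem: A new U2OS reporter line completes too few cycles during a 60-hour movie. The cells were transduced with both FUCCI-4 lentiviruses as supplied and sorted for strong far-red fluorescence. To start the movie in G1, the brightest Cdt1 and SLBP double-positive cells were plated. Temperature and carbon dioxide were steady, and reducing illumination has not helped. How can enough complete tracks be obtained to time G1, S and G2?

Such movies can arise when sorting enriches slow or arrested cells. The far-red marker, H1-Maroon1, can impair U2OS proliferation when stably expressed, while cells brightest for both Cdt1 and SLBP are often quiescent or senescent. Filming longer corrects neither problem. Delete H1-Maroon1 from the SLBP plasmid before packaging, and rebuild the line. Cdt1, SLBP and Geminin suffice to distinguish G1, S and G2. Sort G1 as low Geminin, moderate SLBP and modest Cdt1. Evidence for the histone effect is limited, so compare both lines' growth with parental cells.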